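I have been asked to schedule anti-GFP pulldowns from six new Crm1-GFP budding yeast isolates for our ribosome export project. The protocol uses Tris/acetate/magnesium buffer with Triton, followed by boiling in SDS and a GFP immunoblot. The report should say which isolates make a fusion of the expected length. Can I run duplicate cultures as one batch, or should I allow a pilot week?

A pilot would be worthwhile if extraction could remove the thing being scored. Lysis and washing tend to shed weakly bound partners, which then look as though they were never there. Crm1 is a known example: in this very buffer it can lose all its pre-ribosomes, 35S included, although ordinary assembly factors keep theirs. Recovering them calls for the phosphate/NaCl formulation with EDTA, fluoride, vanadate and NP-40.

My beads may well lose those particles. But I am scoring the length of the bait, and GFP is covalently joined to Crm1. Boiling in SDS would separate it from its cargo anyway, so the band will run in the same place regardless.

I will do all twelve pulldowns together in the usual buffer, and blot them with size markers and an untagged control.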